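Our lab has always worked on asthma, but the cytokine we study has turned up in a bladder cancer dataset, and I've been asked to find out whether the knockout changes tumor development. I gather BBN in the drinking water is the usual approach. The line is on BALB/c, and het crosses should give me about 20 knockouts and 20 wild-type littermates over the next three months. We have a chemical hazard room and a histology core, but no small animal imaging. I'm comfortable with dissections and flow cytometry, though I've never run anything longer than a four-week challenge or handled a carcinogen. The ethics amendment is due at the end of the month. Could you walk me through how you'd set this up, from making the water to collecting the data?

I'd give 0.05% BBN continuously from 6 to 8 weeks old, enrolling litters as they arrive and cohousing genotypes. Use males for your bladder question, culling at 20 weeks of exposure. BALB/c females mainly develop invasive renal pelvis and ureter tumors instead, and often lose weight or die before then. If you include them, analyze them separately and cull near 17 weeks. Even twenty per genotype only detects large differences, roughly 30% versus 75%, and half yours will be female, so breed extra males, plus a few plain-water controls. Keep everyone on one chow, since diet may change tumor site.

In a fume hood, wearing double gloves, gown and eye protection, stir about 0.5 mL BBN into each liter of water. Use amber bottles, replace twice weekly and weigh them to track intake. Agree on spill, bedding and water disposal procedures with your safety office.

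For the amendment, specify daily checks and weekly weights, palpation and urine dipsticks, weighing twice weekly from week 10 (week 4 for females). Endpoints should include 20% weight loss, straining, pallor, persistent hunching or a palpable mass. Allow for early losses, naming upper tract cancer as the likeliest cause in females.

At the cull, inflate bladders with about 100 microliters of formalin, tie off, fix overnight, bisect and weigh. Always collect and section both kidneys and entire ureters, including from mice found dead. Have step sections staged blind by site, with invasive bladder carcinoma in males as your primary outcome. Flow needs fresh tissue, so use separate mice.

Most published timings come from C57BL/6, and colonies vary, so start a few spare wild-types of each sex a month ahead and use their histology to confirm tumor site, yield and cull dates.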